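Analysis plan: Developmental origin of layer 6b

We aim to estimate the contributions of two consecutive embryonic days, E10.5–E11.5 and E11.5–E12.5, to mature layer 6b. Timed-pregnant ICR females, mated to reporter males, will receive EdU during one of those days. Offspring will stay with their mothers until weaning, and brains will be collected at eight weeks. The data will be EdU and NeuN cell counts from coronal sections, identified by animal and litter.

Dosing will be fixed by pup survival before coverage is evaluated. Each intraperitoneal injection will be 15 mg/kg. The earlier group will receive six, four hours apart, with breeding planned for losses of around 40%. The later group will receive four, six hours apart. Identical schedules would simplify comparison, but four-hourly dosing on the later day would leave virtually no adults.

The first outcome will be pilot survival through nursing, with stillbirths and abandonment tallied per dam. No reliable survival figure exists for the four-dose schedule. Heavy losses will trigger fewer, more widely spaced injections.

The second outcome will be labeled subplate density in newborns relative to single-injection controls. We anticipate a gain of about five- to sixfold.

The final outcome will be coverage, defined as cells positive for both EdU and NeuN divided by all NeuN-positive cells in the 50 µm band above the white matter. We will sample several rostrocaudal levels, since one region can misrepresent the cortex. We will report each window separately and will not treat their sum as proof of complete labeling, because progenitors transmit label to later-born cells.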